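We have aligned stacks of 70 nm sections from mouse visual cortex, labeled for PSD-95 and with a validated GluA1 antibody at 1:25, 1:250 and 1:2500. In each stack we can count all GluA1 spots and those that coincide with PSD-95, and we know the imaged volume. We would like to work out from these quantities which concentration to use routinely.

Use a concentration that keeps synapses per volume near its highest plausible value. The reason follows from how spots become counts.

Pixels are mapped to Φ((intensity − mean)/SD), the standard normal cumulative probability under each image's own statistics. We take products over 0.2 × 0.2 µm, require two consecutive sections, combine channels within 0.2 µm, and apply a constant cutoff, starting from 0.9.

Suppose this yields S synaptic and N other GluA1 puncta in volume V. Then density is D = S/V and synaptic fraction is F = S/(S + N).

Let dilution preserve proportions a and b of these populations:

D′ = aD, and F′ = aS/(aS + bN).

If N were fixed background, b would equal one and F′ would sink as synapses were lost. In practice b is close to a, which cancels, leaving F′ ≈ F. Yet a hundredfold dilution brings a to roughly one half to one eighth.

Thus D reveals overdilution, whereas F serves to compare GluA1 antibodies. The near equality of a and b is an observation from limited data, with no tested mechanism. Check it by dividing each population's density by its value at 1:25.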